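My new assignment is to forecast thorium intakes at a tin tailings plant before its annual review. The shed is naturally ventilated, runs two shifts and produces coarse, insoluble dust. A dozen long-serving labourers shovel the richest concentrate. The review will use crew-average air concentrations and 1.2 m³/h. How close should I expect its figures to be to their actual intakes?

An average from the surroundings is standing in for individual uptake. That substitution runs low whenever the collector misses material, or a person encounters or breathes more than assumed.

Shovelling could mean 1.7 m³/h, about 40% more air, and large particles may escape the sampler. Such errors probably contribute in mineral sands, where bioassay can suggest three to four times the air estimate. For tin tailings I can only suspect an underestimate, of unknown size, which would make these labourers look safer than they are.

To find out, I'll request repeated 24-hour urine ICP-MS for them and for unexposed controls, provided the predicted signal is detectable. I'll convert the excess to intake with a Type S model and compare it with air figures covering the same service. I'll also verify sampler efficiency at the measured particle size, variation within the crew, and workload.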